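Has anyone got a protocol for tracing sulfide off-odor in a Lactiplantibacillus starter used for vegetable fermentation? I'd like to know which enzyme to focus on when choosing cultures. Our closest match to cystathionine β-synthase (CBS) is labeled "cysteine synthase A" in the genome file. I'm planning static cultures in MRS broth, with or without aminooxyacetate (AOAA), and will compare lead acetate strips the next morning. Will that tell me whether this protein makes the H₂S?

The label "cysteine synthase A" is what stands out. That is CysK, which resembles CBS but normally consumes sulfide. Your match may therefore be removing H₂S, and AOAA, which inhibits many pyridoxal phosphate enzymes, can't tell you by itself that this protein makes it.

In Shewanella oneidensis MR-1, where the CBS homologs are also annotated as cysteine synthases, both 50 μM AOAA and deletion of cysK increase H₂S release. That is in aerobic LB at 30°C and isn't established for a starter in MRS, so be ready for darker or paler strips.

Grow treated and untreated cultures together, with 50 μM as a first dose. Read the strips before they saturate, even if that means not waiting until morning, and normalize to cell density. Take a reproducible darkening seriously. You could then compare the parent strain with a cysK deletion and a complemented version. If deletion increases H₂S and complementation reverses it, the gene is holding net release down.

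Don't select against this gene on an AOAA result; test its role genetically first.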